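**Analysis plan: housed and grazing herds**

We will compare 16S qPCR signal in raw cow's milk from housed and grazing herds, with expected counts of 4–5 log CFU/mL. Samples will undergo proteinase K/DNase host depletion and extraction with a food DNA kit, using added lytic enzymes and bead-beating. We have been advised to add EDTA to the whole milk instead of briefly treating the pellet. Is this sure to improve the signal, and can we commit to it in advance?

**Expected effect.** We can commit to it without a pilot. In raw cow's milk at these counts, with host depletion and the modified PowerFood extraction that we will use, the larger, earlier dose gives a stronger 16S signal than a brief, small dose on the pellet. We expect Ct to be nearly two cycles lower, although that exact margin is not guaranteed for each sample. EDTA disperses casein by binding the calcium within its micelles.

**Interpretation.** Whether the improvement represents more bacterial DNA, better amplification or both is unsettled. We will therefore report the outcome as 16S signal and compare only extracts prepared identically, since mixing preparations could create an apparent difference between herds.

**Specified procedure.** For both groups, 45 mL of milk will receive 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE before any centrifugation. The mixture will be spun at 13,000 × g for 20 minutes at 4 °C, the fat removed, and the pellet carried into host depletion.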